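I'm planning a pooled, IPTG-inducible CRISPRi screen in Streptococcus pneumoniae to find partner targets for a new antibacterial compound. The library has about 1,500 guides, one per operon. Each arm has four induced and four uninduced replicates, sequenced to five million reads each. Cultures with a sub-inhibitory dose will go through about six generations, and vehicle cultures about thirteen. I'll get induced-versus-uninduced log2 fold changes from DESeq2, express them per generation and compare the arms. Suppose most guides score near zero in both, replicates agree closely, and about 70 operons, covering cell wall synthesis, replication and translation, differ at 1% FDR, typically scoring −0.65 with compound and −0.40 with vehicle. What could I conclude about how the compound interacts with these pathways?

Start by undoing the division. A score of −0.65 over six generations is a log2 fold change of −3.9, while −0.40 over thirteen is −5.2. These guides therefore fell about fifteenfold with compound and thirty-sevenfold with vehicle. The apparent sensitisation depends on assuming that depletion proceeds steadily with each generation.

Would it? Sequencing counts guide DNA, whether it comes from growing cells, arrested cells, unlysed corpses or cells that escaped repression. A strong knockdown can drop quickly and then level off as escapers dominate what remains. If both arms approach such a floor, dividing one by six and the other by thirteen manufactures a difference.

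Too few reads would also create a floor, but you average about 3,300 per guide, leaving roughly ninety after the vehicle drop. That is comfortably measurable. A delay while existing protein dilutes away would penalise the shorter arm, so it works against your pattern. A general normalisation error is unlikely with most guides near zero, although those neutral guides cannot tell you whether depletion is linear. Close replicates and a 1% FDR cannot either, because every replicate shares the same bias.

Now consider which operons turned up. Cell wall synthesis, replication and translation are different processes whose knockdowns share severe growth defects. They are just the guides that should level off first. Lysis adds a related risk, since DNA lost per hour looks larger per generation in a slower culture. Broad sensitisation is possible, but it would give the same numbers, and the raw fold changes cannot establish protection either.

I would conclude that these operons matter for growth in both conditions, and that their interaction with the compound is unresolved. I am confident of that limit, and I think unequal duration is the likelier explanation, though it remains an inference. Change the design so that both arms are harvested after about six generations, and keep a thirteen-generation vehicle sample as the check on levelling off. If vehicle is already near −3.9 at six generations, the apparent interaction disappears. Operons that fall clearly further with compound at matched generations become your candidate partners.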